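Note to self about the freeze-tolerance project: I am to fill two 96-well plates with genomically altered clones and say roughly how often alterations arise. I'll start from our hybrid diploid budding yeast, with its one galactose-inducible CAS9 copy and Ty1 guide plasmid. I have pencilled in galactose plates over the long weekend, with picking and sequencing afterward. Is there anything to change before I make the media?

Leaving cells on inducer for days is my habit for editing, but here it would cost nearly the whole culture without enriching the clones. With Ty1 cutting in this hybrid diploid, roughly one cell per thousand forms a colony on galactose, and most of those have lost CAS9. Each has about three alterations on average. I can get a similar yield in an afternoon and keep most cells alive.

So I'll induce for 2 hours in liquid 2% galactose, spread on glucose and pick my 192 colonies there. Before sequencing, I'll recover versions that have shed the guide plasmid.

The weekend plates couldn't give me a rate anyway, since I wouldn't know how long each lineage had been cut. With the pulse, I can divide events by clones and treat that as one division's worth, accepting that any Cas9 left afterward might make it high. I'll subtract the corresponding figure for uninduced clones grown with the guide.

Today I'll make liquid galactose medium and pour glucose plates.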